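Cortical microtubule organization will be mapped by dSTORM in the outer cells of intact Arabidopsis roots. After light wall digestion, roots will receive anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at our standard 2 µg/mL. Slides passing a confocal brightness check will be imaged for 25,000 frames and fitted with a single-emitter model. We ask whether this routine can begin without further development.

**Review**

Antibody access is the predictable objection, but digesting the walls and imaging only outer cells addresses it.

My reservation is that samples are qualified by total signal, then measured by a technique that needs sparse signal. Wherever molecules are located singly, abundant label raises the background and makes events collide, so such a screen can favour the least usable specimens.

Here the wall restricts TIRF, bringing out-of-focus secondary into the beam, while dense bundles supply overlapping blinks. Slides could pass the check and still yield no network. Since laboratories report differing outcomes, this needs testing locally.

I recommend a pilot first, because a standard secondary concentration can be enough to prevent reconstruction in roots. Retain the primary at 1 µg/mL and compare 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, with 0.04-0.1 the likely working range. Replace the brightness criterion with the best background-inclusive localization precision at which filaments remain continuous.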